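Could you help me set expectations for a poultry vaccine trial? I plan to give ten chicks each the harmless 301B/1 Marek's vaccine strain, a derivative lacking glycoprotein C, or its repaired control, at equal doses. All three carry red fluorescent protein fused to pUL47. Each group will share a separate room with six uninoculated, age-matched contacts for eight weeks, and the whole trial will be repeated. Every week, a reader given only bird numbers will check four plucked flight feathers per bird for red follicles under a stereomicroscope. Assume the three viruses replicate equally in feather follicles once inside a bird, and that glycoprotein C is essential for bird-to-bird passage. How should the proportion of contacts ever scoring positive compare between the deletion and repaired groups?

Contacts can turn red only if virus reaches them and replicates in their follicles. Equal follicle replication means the inoculated birds should light up similarly in all groups, but without glycoprotein C the virus cannot pass on, and separate rooms keep the transmissible viruses away. Four feathers could miss a patchy infection in any one week, but repeated sampling over eight weeks gives ample opportunity to detect spread, and a miss cannot create positives in the deletion room.

Expect none of the six deletion contacts to score positive in either trial. A substantial proportion of the repaired group's contacts, probably most, should become positive after a few weeks, much as with parental 301B/1.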